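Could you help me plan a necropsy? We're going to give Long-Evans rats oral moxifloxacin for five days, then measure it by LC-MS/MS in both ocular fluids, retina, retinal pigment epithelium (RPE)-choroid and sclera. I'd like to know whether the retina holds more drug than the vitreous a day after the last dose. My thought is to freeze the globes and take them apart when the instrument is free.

What stands out is that you are giving a melanin-binding fluoroquinolone to rats with pigmented eyes. The RPE-choroid will be a drug reservoir lying against your retina. At a hundredfold concentration difference, just 1% contamination doubles the retinal value and could create the very excess you are looking for. Frozen eyes seem to leave more pigment on the retina, going by bench experience. Briefly fixed eyes give nearly clean retina, so proceed as follows.

First, pick your solvent. Incubate 1 µM moxifloxacin with 1 mg/mL Sepia melanin for two hours and see what each candidate recovers from the pellet. Include 4:1 ethanol:water with 100 mM ammonium hydroxide, which works for levofloxacin.

Next, measure what fixation costs you. It can halve posterior concentrations in albino rats, although levofloxacin hardly shifts in pigmented ones. Dose about three of your rats, fix one eye from each and dissect the other fresh. Keep the posterior layers together on both sides, compare weights and drug amounts, and assay the used fixative. This reveals overall loss or swelling but can miss a purely retinal change.

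At the main necropsy, collect fluids after euthanasia with the eye still in place. Draw about 10 µL of aqueous with a 30G syringe. Make a 20G puncture 2 mm behind the limbus and collect about 6 µL of vitreous in a glass capillary.

Enucleate, and leave the globe in 2 mL of 10% neutral buffered formalin at room temperature for 90 minutes. Cut away the anterior tissues, clear the leftover vitreous and lift the retina. Remove dark specks and throw out badly contaminated pieces. Peel the RPE-choroid off the sclera, which will keep some pigment and read high.

Finally, weigh, extract and assay the layers. Give the retina-to-vitreous ratio as an approximation, together with the fixation bias you measured.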